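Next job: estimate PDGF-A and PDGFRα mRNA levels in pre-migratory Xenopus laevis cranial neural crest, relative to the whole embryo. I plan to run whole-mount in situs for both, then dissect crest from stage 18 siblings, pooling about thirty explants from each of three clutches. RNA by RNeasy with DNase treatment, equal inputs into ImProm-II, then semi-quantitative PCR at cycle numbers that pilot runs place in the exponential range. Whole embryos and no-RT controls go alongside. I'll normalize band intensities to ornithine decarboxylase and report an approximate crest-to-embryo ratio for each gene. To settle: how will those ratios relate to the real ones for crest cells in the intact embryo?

My first thought is what else comes away with the crest. Epidermis, neural plate or mesoderm would contribute transcripts that no-RT controls cannot distinguish. At stage 18, though, Xenopus cranial crest is a coherent mass that lifts out fairly cleanly once the overlying ectoderm is peeled back. If I allow roughly 10% foreign tissue, a crest-enriched transcript is diluted by only about a tenth. To double the apparent level, the contaminant would need about ten times the crest's expression. That could matter if PDGF-A were nearly absent from crest and strong next door, but the in situs should reveal such a contrast, especially in section.

I also wonder about normalization. Ornithine decarboxylase is broadly expressed at this stage, and modest regional variation would not overturn an approximate comparison. Each gene is compared with itself using the same primers in the exponential range, so amplification efficiency largely cancels.

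I therefore expect the ratios to track the real ones in direction and approximate size, perhaps within twofold as a rough guide. I would lyse the explants promptly, read the ratios beside the in situs, and report them as planned, treating values near one as showing no clear enrichment.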